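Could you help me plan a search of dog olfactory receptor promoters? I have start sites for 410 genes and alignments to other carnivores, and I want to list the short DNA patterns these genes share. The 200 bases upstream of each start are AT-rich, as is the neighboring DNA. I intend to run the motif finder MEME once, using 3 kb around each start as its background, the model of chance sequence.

Plan a second search. In mouse olfactory receptor promoters, MEME misses the real, AT-rich homeodomain motif against surrounding DNA, yet finds homeodomain-like motifs against genome-wide promoters. If dogs behave likewise, your list would omit a real element.

Remove near-duplicates and reserve some promoters. Run identical searches with a second-order Markov background from your flanks and a background from 1-kb promoters across the dog genome. Mask the dominant motif and TATA boxes, then repeat. Scan directly with binding matrices for expected motifs that never appear.

If an extra AT-rich motif emerges, rerun that search on a few promoter shuffles preserving dinucleotide frequencies. Drop it if it scores as well there. Otherwise, try confirming it through conservation, or by comparing reserved promoters with their own shuffles.

"How much can I count on this, and what if nothing turns up?"

The recovery is established in mice, so treat dogs as an open question. If the searches agree and known motifs appear, keep your local background. If those motifs stay missing, base your answer about them on the direct scans.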